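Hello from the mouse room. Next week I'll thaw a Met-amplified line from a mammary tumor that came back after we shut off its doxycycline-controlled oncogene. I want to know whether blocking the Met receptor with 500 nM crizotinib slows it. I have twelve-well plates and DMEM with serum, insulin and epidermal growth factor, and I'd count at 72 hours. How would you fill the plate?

Use four triplicates of washed cells: solvent and crizotinib, each with and without 250 ng/mL hepatocyte growth factor (HGF), which activates Met. Count spare wells at the start, then calculate doublings as log2(final/start).

One amplified line from this kind of mouse recurrence stalls in medium like yours, leaving little to inhibit. Given HGF, it grows, and crizotinib suppresses that growth. Not every lab sees the same thing, so let your two solvent groups decide. If only the HGF group multiplies, make HGF part of your medium and judge crizotinib there.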